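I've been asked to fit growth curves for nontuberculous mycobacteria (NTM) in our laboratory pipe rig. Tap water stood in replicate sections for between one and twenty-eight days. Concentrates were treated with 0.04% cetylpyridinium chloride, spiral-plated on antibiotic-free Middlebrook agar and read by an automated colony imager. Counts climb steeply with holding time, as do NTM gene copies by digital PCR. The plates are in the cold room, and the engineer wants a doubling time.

The imager counts whatever grows. As water ages, background bacteria may become so plentiful that treatment survivors dominate, and I'd be fitting their increase. Rising gene copies cannot tell me what the colonies are, and heterotrophic counts would be a better warning. For each section and day, I'll identify at least 10% of colonies, drawn randomly, and calculate count × NTM isolates ÷ isolates analyzed. One pooled fraction would leave the misleading slope intact. Late points with few confirmed NTM but strong PCR get flagged as compromised, and may make a doubling time unsupportable.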